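Anyone coupling foreign sugar chains to proteins might expect no competition from E. coli K-12, since it cannot build its own O-antigen chains. However, it retains several genes for the job, and these can sharply reduce coupling, perhaps by diverting precursors. The general point is that a strain chosen for convenience keeps doing biochemistry that nobody asked for, and the outcome gets blamed on whatever was introduced.

Exercise

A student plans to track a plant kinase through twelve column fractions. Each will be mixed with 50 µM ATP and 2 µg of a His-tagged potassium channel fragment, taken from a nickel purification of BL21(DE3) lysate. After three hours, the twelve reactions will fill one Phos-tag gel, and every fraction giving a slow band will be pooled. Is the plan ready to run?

Solution

BL21(DE3) corresponds to K-12, and the column fractions are what is introduced. The difference is that this host could supply the desired modification instead of obstructing it. All twelve lanes would then look positive, and the student would pool inactive fractions and lose the separation. The repair also differs, since no responsible gene is known that could be deleted.

The plan needs a baseline. A channel fragment can be phosphorylated before it meets any plant enzyme, despite lacking a kinase domain. The host is the probable source, and the evidence is slim enough that each batch must be measured. Look for a phosphatase-sensitive slow band on Phos-tag that an ordinary gel lacks. If there is one, dephosphorylate with untagged enzyme, repeat the nickel purification and check again. Add buffer-only and time-zero lanes, and pool only fractions that increase slow/(slow + fast) above the residual value.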